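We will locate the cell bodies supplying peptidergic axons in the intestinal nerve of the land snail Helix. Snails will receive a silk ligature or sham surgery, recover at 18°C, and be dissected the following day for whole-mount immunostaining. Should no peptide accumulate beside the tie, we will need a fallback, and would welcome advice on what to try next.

Your overnight interval seems to be inherited from systems that respond quickly. Such cutoffs make latecomers look like failures. An enzyme injected into mouse brain ventricles, for example, appears to have missed hippocampal neurons at one day, although they stain at two. An unchanged snail nerve could similarly persuade you to drop a method that needs only more time.

Make longer survival your first fallback, and broaden the readout. In the Aplysia esophageal nerve near 15°C, limited evidence puts the first consistent change at three days. Staining fades on the side cut off from the cell bodies, probably through degeneration, and buildup need not occur. Helix may differ, so sample at three, five and seven days, scoring both segments for loss against matched shams.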